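Seeing good recovery of a drug's radioactive label, and no peak for one metabolite, an analyst might declare that metabolite absent from the blood. Yet it can be there in freshly thawed plasma. Lengthy preparation probably converts it into another labelled compound. A slow procedure can remove the very thing it is meant to detect.

**Exercise**

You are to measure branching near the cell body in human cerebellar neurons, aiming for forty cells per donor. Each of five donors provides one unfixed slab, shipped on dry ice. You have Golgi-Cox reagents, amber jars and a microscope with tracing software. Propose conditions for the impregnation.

**Solution**

Impregnation is slow, and the specimen enters it unstabilised, so its delicate parts have time to break down. The slab is like the plasma, and stainable neurons are like the vanishing metabolite. With a conventional warm incubation you would find few cells, and might wrongly call the donor's tissue poor.

The analyst can shorten the workup. You cannot, so lower the temperature. Thawed human brain is digested by its own enzymes during warm impregnation, and room temperature costs about three quarters of the neurons visible after staining near 0 °C.

Chill a solution of 1% each of mercuric chloride, potassium dichromate and potassium chromate. Add slabs promptly after trimming to 3 mm, and keep them dark in ice water for 30 days, renewing the solution after one day and about weekly thereafter. Distant dendrites may stay unfilled, but you gain many more neurons, spines and nearby detail.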